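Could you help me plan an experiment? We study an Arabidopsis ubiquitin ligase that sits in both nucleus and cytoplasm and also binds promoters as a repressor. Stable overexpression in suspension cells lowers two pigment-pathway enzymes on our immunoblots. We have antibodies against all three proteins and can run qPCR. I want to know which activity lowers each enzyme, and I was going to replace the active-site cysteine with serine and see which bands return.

A returning band would be ambiguous. Catalytic mutations can also disable repression, directly or through altered turnover of other transcription factors. This can happen with parkin, and it makes transcriptional control look like degradation. Alanine is no guaranteed remedy. I would preserve your active site and change the protein's location.

1. Fuse a nuclear export signal (NES) to the intact ligase, trying the N terminus first. Establish lines alongside empty vector (EV) and wild type (WT).

2. Image and fractionate the cells, then calculate nuclear/(nuclear + cytoplasmic) signal. Look for clear depletion, but expect some nuclear protein to remain.

3. Compare ligase abundance and titrate WT to match the fusion, which may be much scarcer. If one enzyme still falls, that helps show the fusion is active.

4. From normalized bands, calculate R = (EV − NES)/(EV − WT) for each enzyme. A value near zero means the reduction needs nuclear localization, supporting repression. Intermediate values suggest both mechanisms or incomplete export. Values near or above one mean a cytoplasmic mechanism suffices. R is not the fraction caused by degradation, since extra cytoplasmic ligase may strengthen that route.

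5. Measure both transcripts in every line. This is the decisive check, because the fusion must lose the repression seen with WT. If mRNA falls only with WT but protein falls with both, the enzyme is probably under dual control.

6. Corroborate repression with promoter occupancy and a reporter lacking the binding site. Corroborate degradation with co-immunoprecipitation, followed by ubiquitination or half-life measurements.

If your ligase degrades its targets inside the nucleus, export removes both activities and this plan fails. The tag may also affect catalysis. Experience with the approach is narrow and comes from parkin, so treat steps 2, 3 and 5 as its validation in your plant cells.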